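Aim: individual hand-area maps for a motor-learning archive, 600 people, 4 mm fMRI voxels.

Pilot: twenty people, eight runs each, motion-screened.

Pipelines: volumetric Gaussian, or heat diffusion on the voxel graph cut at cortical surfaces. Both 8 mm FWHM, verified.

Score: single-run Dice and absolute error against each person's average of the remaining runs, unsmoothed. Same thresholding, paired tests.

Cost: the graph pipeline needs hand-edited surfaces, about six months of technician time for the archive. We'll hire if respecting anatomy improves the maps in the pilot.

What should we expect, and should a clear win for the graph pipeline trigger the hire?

With 4 mm voxels, an 8 mm kernel is only two voxels wide, and at that scale graph diffusion need not resemble a sampled Gaussian. Diffusion between neighbouring voxels typically gives a sharper central peak with heavier tails, so matching a single measure of width does not match the weights. The two pipelines can therefore differ in how much of each voxel's own signal they preserve, even where no cortical boundary is cut.

The scoring is sensitive to that difference. The reference is an unsmoothed average of seven runs, which retains fine detail, and a more peaked kernel may reproduce it better simply by blurring less. Holding out the scored run prevents circularity, motion screening limits artefacts, and paired tests with common thresholding make the comparison consistent. None of these identifies why one pipeline wins. A graph advantage is thus quite plausible, though not guaranteed, because retaining more detail also retains more noise.

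Anatomy could contribute as well. The hand area faces somatosensory cortex across the central sulcus, and preventing smoothing across that gap should help. Yet 4 mm voxels are wider than the cortex is thick and often already mix both banks, which no later cut can undo. The anatomical benefit may therefore be small, and the added benefit of hand editing smaller still. Six months of technician time would be wasted if the gain came from a kernel available for nothing.

A clear win should not by itself trigger the hire. Rerun the twenty pilot participants with the same diffusion on an uncut graph, matched for effective smoothing, and on a graph cut with unedited automatic surfaces. Both use existing data and need no further editing. If the uncut version does about as well, adopt it. If cuts help but automatic surfaces capture the gain, use those. Hire only if the hand-edited version beats both by enough to matter for the archive's maps.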